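Dissecting a crab's storage organs before and after molting is meant to reveal how much hormone they release. One hormone, however, sits in small regions that readily tear away around the molt. Their loss can imitate almost complete release, while a control peptide found throughout the organ suggests that all is well.

Washing seedling roots is meant to leave only their bacterial colonists for counting. It also strips off the thick growth of clumping strains, making them seem mediocre. In each case, preparation removes a particular part of the target, and the absence gets mistaken for biology.

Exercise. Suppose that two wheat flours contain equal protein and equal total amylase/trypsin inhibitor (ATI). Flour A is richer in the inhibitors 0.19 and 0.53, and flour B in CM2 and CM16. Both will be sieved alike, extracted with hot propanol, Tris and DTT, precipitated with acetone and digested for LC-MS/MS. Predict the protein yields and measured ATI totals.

Solution. Two differently composed samples pass through one selective procedure, so each loses according to what it contains. Bulk protein, mostly gluten, resembles the crab's widespread control and should be recovered well from both. The inhibitors resemble the bacterial strains, with some surviving preparation better than others. Equal flours may therefore look unequal.

The direction rests on a fact about wheat. This workflow can recover less 0.19, 0.53 and WASI, another inhibitor, than mild bicarbonate does, while CM2 and CM16 come out about the same. Flour A will probably read lower, though the step at fault is unknown.

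When ATIs are the target, extract 50 mg twice in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, allowing 30 minutes each at room temperature, and vacuum-dry instead of precipitating. Because evidence from different laboratories is inconsistent, run both flours through both methods in replicate, watching 0.19 and 0.53 most closely.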